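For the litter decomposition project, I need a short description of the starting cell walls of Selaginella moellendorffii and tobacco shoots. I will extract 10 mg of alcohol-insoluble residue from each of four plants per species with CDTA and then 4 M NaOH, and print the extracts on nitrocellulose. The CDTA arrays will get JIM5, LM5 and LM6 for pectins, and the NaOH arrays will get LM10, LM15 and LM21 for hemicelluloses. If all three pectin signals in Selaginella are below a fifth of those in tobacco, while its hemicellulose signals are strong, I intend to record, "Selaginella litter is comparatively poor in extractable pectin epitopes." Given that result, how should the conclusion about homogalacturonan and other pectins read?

Both species contribute the same mass of residue and pass through the same extractions, but that mass need not contain the same kinds of wall. Starch, protein and lignified tissue can all dilute pectin. This is acceptable for a description per milligram of residue, and a fivefold gap consistent across four plants is unlikely to be sampling noise. Strong hemicellulose signals argue against wholesale failure of grinding or printing, although they say nothing about how well CDTA worked.

The walls may also differ in how they hold pectin. CDTA mainly releases material retained by calcium bridges, whereas more firmly attached pectin, often including the galactan and arabinan detected by LM5 and LM6, emerges in alkali or stays insoluble. A lycophyte need not partition these polymers as tobacco does. Because the NaOH arrays receive no pectin antibodies, all three signals could fall together while extractable pectin sits undetected in the second fraction. Their agreement is therefore not independent confirmation.

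Detection leaves a further gap. JIM5, the only homogalacturonan probe, prefers sparsely or partly methyl-esterified chains and reports highly esterified ones poorly. LM5 and LM6 recognise rhamnogalacturonan I side chains, so they cannot compensate. A strong tobacco signal shows that JIM5 works, but not that both species present the same ester pattern. Removing the esters and probing with LM19 would largely eliminate that difference, using extracts already planned.

Record, "CDTA extracts of Selaginella gave less than a fifth of the tobacco signal for partly methyl-esterified homogalacturonan (JIM5), galactan (LM5) and arabinan (LM6) epitopes; total homogalacturonan and pectin were not determined." That reading is secure, while pectin scarcity remains uncertain. Before broadening it, probe both species' NaOH arrays with LM19, LM5 and LM6, and their sodium carbonate-treated CDTA arrays with LM19.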